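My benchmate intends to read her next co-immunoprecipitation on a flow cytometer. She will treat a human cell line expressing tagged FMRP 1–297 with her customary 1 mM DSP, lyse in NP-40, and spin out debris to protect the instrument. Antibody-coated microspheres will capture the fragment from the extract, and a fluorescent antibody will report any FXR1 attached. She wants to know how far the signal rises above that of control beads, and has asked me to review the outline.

The outline loses most of its bait before a microsphere is added. In a cultured human cell line, DSP at 0.5–1 mM makes the bulk of this FMRP fragment sediment with the debris. Reading the beads by cytometry does nothing to restore it. Dim beads could be mistaken for weak association, and bright ones would describe only the small share of fragment that stayed in solution.

I recommend a hundredfold reduction. At about 10 µM DSP, the fragment largely remains in the extract and can be captured with known partners. Whether that dose holds on to more partners than no crosslinker is unresolved, so an untreated sample belongs in the same run to show what DSP adds to the FXR1 signal.

She should wash the cells, give them 10 µM DSP in PBS for 30 minutes at room temperature, and quench with 20 mM Tris, pH 7.5, for 15 minutes. She can then lyse on ice, spin as intended, and load the microspheres from that supernatant.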